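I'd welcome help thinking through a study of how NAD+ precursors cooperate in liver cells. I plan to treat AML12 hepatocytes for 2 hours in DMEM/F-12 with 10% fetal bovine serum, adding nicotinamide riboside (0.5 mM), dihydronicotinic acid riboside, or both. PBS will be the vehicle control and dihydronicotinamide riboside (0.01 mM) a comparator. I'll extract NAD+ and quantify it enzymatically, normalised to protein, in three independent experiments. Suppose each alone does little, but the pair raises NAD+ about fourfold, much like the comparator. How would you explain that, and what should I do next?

Before assigning this to cooperating pathways in the cell, consider what the two compounds can do in the medium. Nicotinamide riboside (NR) is an oxidised pyridinium, and dihydronicotinic acid riboside (NARH) is a reduced dihydropyridine. Such pairs can exchange hydride without an enzyme, which here would give nicotinic acid riboside and dihydronicotinamide riboside (NRH), your comparator.

Very little conversion is needed, since 10 µM NRH is only 2% of your NR. If NARH is also about 0.5 mM, making that much in 2 hours requires a rate constant of roughly 0.006 per molar per second, which is modest for this chemistry. Any premixing of concentrated stocks would speed it greatly. The amounts also fit. Roughly, a well containing 0.2 mg of protein holds 1 nmol of NAD+, so a fourfold rise needs 3 nmol more, while 1 ml of 10 µM NRH supplies 10 nmol. NRH enters the pathway through adenosine kinase, bypassing the NR kinase step that limits the response to NR alone.

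Serum can degrade NR, and dihydropyridines can oxidise, but even losing half of each would slow the exchange only about fourfold. Matching the comparator also need not mean that exactly 10 µM formed, because the cellular response may be nearing saturation.

The likeliest explanation is therefore that your mixture makes NRH outside the cells. Incubate the pair without cells in buffer and complete medium, and measure NRH and nicotinic acid riboside by LC-MS from time zero to 2 hours, including each compound alone to check for impurities. Compare the yield with an NRH dose response. Then test simultaneous against sequential addition with a wash between, and inhibit adenosine kinase, which should suppress both the pair and the comparator. Enough NRH forming without cells would explain the synergy with no need for cooperation between cellular pathways.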